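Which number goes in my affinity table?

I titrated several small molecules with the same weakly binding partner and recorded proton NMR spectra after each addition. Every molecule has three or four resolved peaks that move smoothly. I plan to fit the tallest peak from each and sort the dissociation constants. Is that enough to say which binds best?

Best answer: Your table could come out backwards, because protons on one molecule can give very different Kd values. Fit every resolved, nonexchanging proton separately first. Extreme values often trace to tiny or almost linear shifts, so don't average them in. Rank by one Kd fitted jointly to each molecule's curves, and display the individual values alongside it. If large, saturating shifts disagree, report those separately instead. Claim only orderings that survive removing each proton in turn, and verify important ones by another technique. Pooling remains unvalidated for amino acid–nucleotide binding.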